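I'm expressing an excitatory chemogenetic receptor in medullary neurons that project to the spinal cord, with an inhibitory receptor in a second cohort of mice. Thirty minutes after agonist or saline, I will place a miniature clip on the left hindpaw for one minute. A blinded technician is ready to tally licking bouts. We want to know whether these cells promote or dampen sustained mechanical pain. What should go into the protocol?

Tallying licking bouts is conventional, but it could give you a decrease in both cohorts. Relief reduces licking, and intensified pain can reduce it too, apparently because the mouse is busy shaking the paw.

1. After dosing, film a quiet baseline, the clip minute, and a fixed recovery period. Try five minutes, and verify in a pilot that saline mice settle sooner.
2. Have your technician timestamp the beginning and end of all shaking and licking, giving durations and bout counts.
3. Declare shaking time during the pinch, licking during the pinch, and licking during recovery as your main outcomes.
4. Read increased shaking plus lingering licking as an enhanced response, even when licking during the pinch declines. Accept reduced pain only when responding drops without replacement and locomotion is preserved.

Evidence for this reversal is narrow, so counterbalance agonist and saline and examine each animal's timeline for a trade between behaviors. Note jumps and escapes, run an open field to look for hypervigilance, and confirm the direction with another sustained stimulus, such as mustard oil.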